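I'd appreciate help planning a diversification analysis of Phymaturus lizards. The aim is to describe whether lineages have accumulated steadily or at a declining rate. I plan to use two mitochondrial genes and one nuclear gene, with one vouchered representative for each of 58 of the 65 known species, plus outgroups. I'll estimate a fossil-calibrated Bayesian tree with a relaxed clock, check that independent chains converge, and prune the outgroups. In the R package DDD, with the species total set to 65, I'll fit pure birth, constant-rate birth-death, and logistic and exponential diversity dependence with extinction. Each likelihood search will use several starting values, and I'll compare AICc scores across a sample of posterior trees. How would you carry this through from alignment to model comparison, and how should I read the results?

I'd start with what handling does to the sequences. Formalin preserves vouchers but fragments DNA, whereas ethanol and freezing are largely harmless, so I'd use tissue taken before fixation. Primers can also amplify nuclear copies of mitochondrial genes, which translation checks help expose. These problems are unlikely to reshape a curated tree.

Could undiscovered species manufacture a slowdown? They would mostly remove recent splits, but with 89% of known species sampled, a few more should matter little unless support is already marginal. I'd check by refitting with totals of 75 and 85.

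Mitochondrial saturation could compress deep branches and also mimic a slowdown, although partitioned models with gamma-distributed rates should largely handle it within a genus.

I'd therefore proceed as planned. Align with MAFFT, check reading frames and gene-tree conflict, partition by gene and codon position, and date in BEAST with a birth-death prior and justified outgroup fossils. After obtaining effective sample sizes above 200, prune about 100 posterior trees and extract branching times. Use bd_ML for the constant-rate models and dd_ML with ddmodel 1 and 2, setting missnumspec to 7 and keeping conditioning and likelihood conventions identical. Summarize AICc weights across trees, treating differences below about two as unresolved. AICc can overfavour diversity dependence, so confirm any such win by parametric bootstrap. A consistent win supports declining accumulation without proving niche filling. A constant-rate win means no detectable slowdown, with birth-death allowing an upturn near the present.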